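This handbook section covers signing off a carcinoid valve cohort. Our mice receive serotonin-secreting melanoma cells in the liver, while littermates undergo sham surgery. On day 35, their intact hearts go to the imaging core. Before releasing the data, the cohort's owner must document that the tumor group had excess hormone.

Most people reach for urinary 5-HIAA, but it can make mice with remodeled valves appear unaffected.

1. Collect individual 24-hour urine from day 34 and freeze it promptly, because urine sampling leaves the heart untouched.
2. Quantify unconjugated serotonin by electrochemical HPLC, because it can climb while 5-HIAA stays level.
3. Measure creatinine and compute ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] to correct for urine dilution.
4. Judge the cohort against its sham littermates, since no universal cutoff exists.
5. Check both markers against right valve volumes, because other groups have had mixed results.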